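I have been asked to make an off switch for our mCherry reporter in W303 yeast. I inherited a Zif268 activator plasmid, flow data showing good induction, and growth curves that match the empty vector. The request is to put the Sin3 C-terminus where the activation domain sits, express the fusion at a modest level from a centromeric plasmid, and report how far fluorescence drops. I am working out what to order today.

Those growth curves cannot vouch for a repressor. Zif268 carrying Sin3 or Tup1 may give me no pickable colonies, even at modest expression, probably because its short site lets it silence genes the cell needs. I will order TetR instead, whose much longer operator should keep binding specific, and add four tet operators to the mCherry promoter. Either domain allows normal growth on TetR, but Tup1 represses far better, so I will make TetR–Tup1 with a nuclear localisation linker. Since the evidence is thin, I will compare colony growth with empty vector first.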